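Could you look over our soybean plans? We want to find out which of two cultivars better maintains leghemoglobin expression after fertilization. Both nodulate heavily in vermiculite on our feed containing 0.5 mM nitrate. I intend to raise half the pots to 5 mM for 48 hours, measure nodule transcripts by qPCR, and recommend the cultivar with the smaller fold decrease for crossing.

Each fold decrease comes from dividing expression on your ordinary feed by expression after fertilization, so it depends on what that feed has already done. Nitrate low enough to allow nodulation can still repress leghemoglobin. A sensitive cultivar could therefore look tolerant because its transcripts were down before you began.

1. Raise both cultivars with effective rhizobia and no added nitrogen.
2. For the final 48 hours, assign pots of each to 0, 0.5 or 5 mM KNO₃, or to 5 mM KCl.
3. Collect nodules of equal age and assay each leghemoglobin gene against two validated reference genes.
4. Confirm that KCl changes little, then rank the cultivars by expression at 0 mM divided by expression at 5 mM.
5. Calculate the share lost to the low dose as 1 − (expression at 0.5 mM / expression at 0 mM).

In Lotus japonicus that share can be around half, but the evidence covers brief exposures, and soybean may differ. Include pots kept continuously on your feed to learn its lasting effect. Before choosing a parent, measure fixation too, since transcripts cannot establish it.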